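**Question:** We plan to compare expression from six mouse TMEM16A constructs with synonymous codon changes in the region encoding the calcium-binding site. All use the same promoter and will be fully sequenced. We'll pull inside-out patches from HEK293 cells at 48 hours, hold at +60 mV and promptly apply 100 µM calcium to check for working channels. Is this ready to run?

**Best answer:** At first glance, you are editing the sensor on which your positive control depends. Damage to a sensor can defeat every test that uses it, so that something present seems consistently absent. With amino acid replacements at this site, even 10 mM calcium and strontium can both miss functional channels. Millimolar cadmium then makes the better control, because its potency, though poor on wildtype, suffers much less.

That problem requires an altered binding site, and your changes are synonymous. They may affect how much protein is made, but all six constructs encode the wildtype residues. The calcium EC50 should remain around 1 µM, giving you about a hundredfold margin.

Run it as written, using 100 µM calcium and measuring each current against the same patch's calcium-free baseline.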